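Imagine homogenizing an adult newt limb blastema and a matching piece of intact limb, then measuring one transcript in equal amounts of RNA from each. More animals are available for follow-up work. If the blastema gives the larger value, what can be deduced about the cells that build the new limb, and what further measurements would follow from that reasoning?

A bulk value averages all cells, weighted by their RNA. Thus, signal = f × blood level + (1 − f) × resident level, where f is blood's share of the RNA. Adult newts' nucleated erythrocytes express growth factor and metalloprotease genes and amass in blastema vessels, so the signal can climb while resident expression stays constant.

Laboratories report differing contributions, so assess yours. Measure the target in blood, then in isolated erythrocytes if detected. Either way, locate it in same-stage sections with vessels and red cells identified. Until then, call it whole-tissue enrichment, possibly erythrocyte-derived.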